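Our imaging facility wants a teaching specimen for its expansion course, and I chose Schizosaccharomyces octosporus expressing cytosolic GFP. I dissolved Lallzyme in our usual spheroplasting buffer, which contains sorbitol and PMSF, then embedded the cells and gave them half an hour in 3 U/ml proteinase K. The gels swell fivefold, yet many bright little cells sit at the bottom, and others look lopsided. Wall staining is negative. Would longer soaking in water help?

More soaking is unlikely to help, since the gel has already swollen. With the walls apparently gone, suspect that intact protein is holding the cells together. Lallzyme brings along a little protease, which seems to be needed when proteinase K is this low, and your buffer inhibits it.

Make fresh citrate/phosphate buffer, pH 5.8, with 1.2 M sorbitol and no PMSF, and digest the walls for two hours at 30°C. To keep the specimen bright, let no detergent touch the cells beforehand, and mix 0.05% fresh glutathione into the gel solution to limit radical damage.

Check also that your 3 U/ml is real activity, using tyrosine release from casein. A stock that is half active would need a nominal 6 U/ml.

The inhibitor effect is known only qualitatively from S. pombe, so run your old buffer alongside the new one before the course. Look for crisp outlines and fivefold increases in both cell and nuclear width. If your species still lags, raise proteinase K gradually and stop as soon as expansion is uniform.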